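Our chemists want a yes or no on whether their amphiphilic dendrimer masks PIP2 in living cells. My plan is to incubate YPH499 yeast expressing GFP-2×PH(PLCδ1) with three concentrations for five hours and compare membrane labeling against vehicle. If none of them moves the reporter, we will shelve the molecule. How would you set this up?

Test the dendrimer in yeast with partly depleted PIP2 before you shelve it. Neomycin reduces labeling in such cells while leaving normal cells labeled, so your present design can miss an active molecule.

Introduce galactose-inducible myristoylated p110α into your reporter strain, and make a kinase-dead partner. Pregrow both in raffinose. Add 2% galactose together with vehicle, each dendrimer dose or 5 mg/mL neomycin, and image after five hours. Judge the labeled percentage against vehicle within each strain, because active p110α lowers it unaided. Score with and without propidium iodide-stained cells to catch losses due to lysis.

Why depletion helps is unsettled. The reporter may outcompete neomycin for the lipid. Alternatively, little drug may reach PIP2 normally, with depleted cells being leakier or more easily damaged. You would run the same experiment under either explanation, though the uncertainty prevents you from calling a response proof of masking. Your dendrimer also need not behave like neomycin.

If only neomycin responds, verify that the dendrimer allows p110α induction before reporting no detectable displacement. If the dendrimer reduces labeling in live cells, keep it and request binding and lipid assays.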